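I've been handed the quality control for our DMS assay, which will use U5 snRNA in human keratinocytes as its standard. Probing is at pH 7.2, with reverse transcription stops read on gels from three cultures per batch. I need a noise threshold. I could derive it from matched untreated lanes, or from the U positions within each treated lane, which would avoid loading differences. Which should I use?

The second choice makes a blank out of things presumed inert because of their label. If that label covers more than one chemical species, some of the supposed blanks may give real signal, and the noise estimate rises with them.

This RNA is made in cells, and some of its uridines are pseudouridines. They sequence as U, yet seem more susceptible to DMS. If they react here, my threshold will be too high. I'd lose weak A and C bands, and might reject a good batch as noisy or misfolded.

I'll use the untreated lanes, normalised for loading. U stops that exceed them across cultures will stay in the reported profile, as possible pseudouridines. This association comes from a single RNA and other laboratories have had mixed results, so I must check it for our standard.

First I'll compare the positions with known modification sites. Then I'll run CMCT mapping on about 30 micrograms of total RNA that has never seen DMS, reversing at pH 10.4 for four hours at 37 °C and including a control without CMCT. Sites positive in both assays will be listed as probable pseudouridines. For those positive with DMS alone, I'll note local environment as a possible explanation.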